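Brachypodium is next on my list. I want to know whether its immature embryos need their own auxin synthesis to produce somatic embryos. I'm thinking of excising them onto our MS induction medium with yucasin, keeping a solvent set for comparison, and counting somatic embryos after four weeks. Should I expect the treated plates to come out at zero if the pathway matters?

Above all, I need to count living explants before I interpret any embryo count. A required pathway could give me zero, but so could a treatment that simply kills the tissue.

The warning comes from Arabidopsis. Columbia bent-cotyledon embryos on B5 all die when yucasin is present from dissection, probably owing to the immediate exposure, yet survive well enough to assay if spared it for the first day. I can't assume either outcome in a grass on MS, so this is a risk to check in my first batch.

I'll make three sets: yucasin at once, the same dose after a day on ordinary induction medium, and matched solvent all along. Each gets new plates on day 1. I'll tally survivors after one week and again after four.

If everything lives, direct plating is fine. If even the controls die, I'll examine my handling, medium and solvent. If both yucasin sets die, I'll try a weaker dose or new stock, and if just the earliest dies, I'll use the delay. I'll report reduced embryo formation only from explants that are alive and growing.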